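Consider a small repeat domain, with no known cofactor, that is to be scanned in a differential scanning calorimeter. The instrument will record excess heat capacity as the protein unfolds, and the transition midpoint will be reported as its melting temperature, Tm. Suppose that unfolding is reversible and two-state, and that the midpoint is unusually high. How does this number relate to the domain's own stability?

Let K = [unfolded]/[folded] for the protein alone. Assume that stray metal, at free concentration M, binds only folded protein with dissociation constant Kd. The observed ratio becomes K/(1 + M/Kd), so melting requires K = 1 + M/Kd, and hence a higher temperature. One scan cannot isolate this contribution.

That assumption probably explains why Chelex resin lowers a fungal binding domain's nanoDSF Tm, which justifies checking here. Scan untreated material alongside Chelex-treated protein and buffer at matched pH and concentration, and calculate Tm(untreated) − Tm(treated). Adopt the treated baseline once EDTA reproduces any drop and zinc add-back reverses it.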